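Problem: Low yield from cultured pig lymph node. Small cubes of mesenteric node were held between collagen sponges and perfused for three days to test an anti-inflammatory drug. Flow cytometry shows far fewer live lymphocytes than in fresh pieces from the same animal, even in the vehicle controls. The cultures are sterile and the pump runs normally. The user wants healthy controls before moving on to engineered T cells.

Collagen sponges are the standard mount, but they let lymphocytes wash out of lymphoid tissue, and viability suffers. Remove them and set four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C. Once the gel is firm, perfuse as before. This advice rests on limited human tissue work, so compare both mounts in pig, calculating retention as tissue cells divided by tissue plus medium cells. Keep the gel for your T cell experiments. Despite its fine pores, a few circulating CAR T cells reach embedded tissue and measurably deplete B cells in about two days.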